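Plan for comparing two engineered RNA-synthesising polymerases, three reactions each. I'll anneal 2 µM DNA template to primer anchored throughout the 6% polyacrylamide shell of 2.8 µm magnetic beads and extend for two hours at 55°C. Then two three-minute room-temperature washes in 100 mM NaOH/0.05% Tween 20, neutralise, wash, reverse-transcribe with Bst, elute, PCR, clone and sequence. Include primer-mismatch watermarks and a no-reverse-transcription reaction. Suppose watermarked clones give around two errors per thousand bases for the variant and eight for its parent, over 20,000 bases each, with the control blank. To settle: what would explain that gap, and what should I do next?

The sequence information passes from DNA template into anchored RNA, then into cDNA and finally into clones. The counts amount to about 40 errors against 160, well beyond sampling noise, so the question is where they arose.

The template could stay behind at the stripping step. However, 100 mM NaOH melts the hybrid almost immediately, and a short strand leaves a thin 6% gel shell in seconds or less. Directly amplified template would lack the watermark and appear in the no-reverse-transcription reaction. A subtler route is Bst extending unused primer on residual template, giving watermarked DNA that this control would miss. To turn eight errors per thousand into two, though, such copies would have to make up at least three quarters of the variant's clones. That is unlikely after two alkaline washes and further rinsing, provided the variant makes a reasonable amount of full-length RNA.

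Alkali also cleaves RNA, but at very roughly one cut per thousand linkages per minute, six minutes leaves much of a short product intact. Cleaved strands drop out for both enzymes with little regard to their errors, so this mainly costs yield.

Bst and PCR then add errors of their own. These are shared between the samples and compress the ratio. For example, a background of one per thousand would make the underlying rates one and seven.

The likeliest explanation is that the variant really makes more accurate full-length RNA, by about fourfold or somewhat more, through better nucleotide selection or poorer extension of mismatches. Next, compare the error spectra and full-length yields, repeat on a second template, and run a reference RNA to estimate the readout background. A polymerase-free reaction carried through Bst would cheaply close the remaining carryover route. Reverting the variant's mutations individually, with misincorporation and mismatch-extension assays, would then identify the cause of the improvement.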